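Silica beads coated with aggregated protein can sit in trypsin all night at room temperature and still yield fewer identified proteins than an hour's hot digestion with heat-stable enzyme. One possible reason is that the cool aggregates never open enough for the enzyme to work throughout.

Generous dosing can disappoint just as patience does. A reagent directed at a transporter's inner surface may barely affect binding, because the cell membrane admits so little. With sufficient detergent, inhibition becomes complete. Each shortfall points to a target that is present but screened off.

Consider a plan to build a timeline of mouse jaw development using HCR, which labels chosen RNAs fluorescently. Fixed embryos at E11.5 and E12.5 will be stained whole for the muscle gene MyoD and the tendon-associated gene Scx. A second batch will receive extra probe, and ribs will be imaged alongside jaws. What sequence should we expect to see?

This timeline depends on molecules diffusing into tightly packed material. Where entry is poor, a growing signal is noticed only once it is strong. The probes stand in for enzyme and reagent, and facial tissue is the suspected screen, although fixation could also matter. Expect MyoD at E11.5 and jaw Scx only at E12.5. Extra probe can reveal Scx in the younger ribs while the jaw stays dark, making a misleading sequence look well controlled.

Neither observation validates that negative, so build the timeline from fresh-frozen sections, which show weak facial Scx at E11.5. Cut serial 12–20 µm slices, fix them on the slide, and hybridize both probe sets together alongside no-probe controls. Add younger embryos, and until those separate the genes, report both as present by E11.5, with their order unresolved.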